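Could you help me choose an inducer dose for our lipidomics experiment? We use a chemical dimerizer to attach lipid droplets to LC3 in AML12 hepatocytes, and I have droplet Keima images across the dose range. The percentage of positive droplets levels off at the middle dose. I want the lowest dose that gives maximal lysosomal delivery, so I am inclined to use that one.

Choosing the middle dose could mistake falling detection for saturated delivery. Incoming lipid can weaken lysosomal acidification, hiding more droplets at higher doses. Evidence is limited, so check each dose.

Identify lipid-stained droplets enclosed by tagged LAMP1 in three dimensions. Measure the Keima-positive fractions of enclosed (s), free (b) and all droplets (p), then replot (p − b)/(s − b). Use enclosure counts wherever s nears b.

Also assay surface LAMP1 and triglyceride release over six serum-free hours. If both climb with dose, exocytosis may flatten even the corrected curve.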